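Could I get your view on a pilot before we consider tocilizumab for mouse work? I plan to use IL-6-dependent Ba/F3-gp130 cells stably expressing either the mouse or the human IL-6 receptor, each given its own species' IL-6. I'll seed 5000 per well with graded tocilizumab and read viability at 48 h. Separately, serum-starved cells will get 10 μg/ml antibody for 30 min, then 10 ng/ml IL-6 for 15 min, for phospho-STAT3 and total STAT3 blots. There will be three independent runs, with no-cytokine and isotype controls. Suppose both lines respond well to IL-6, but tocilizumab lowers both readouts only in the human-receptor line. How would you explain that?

I first ask what each measurement is reporting. Viability at 48 hours reflects accumulated survival and growth, while phospho-STAT3 at 15 minutes reflects signalling just downstream of the receptor. Could either persist in the mouse-receptor line through some other route? Leftover IL-3 or acquired cytokine independence could sustain growth, but would also sustain the no-cytokine wells, and neither explains a prompt IL-6-induced rise in phospho-STAT3. Since the line responds well to IL-6, both signals should depend on the receptor being tested.

Next I wonder whether this line might resist any blocking antibody, perhaps because it carries so much receptor that a small unblocked fraction is enough. At 10 μg/ml, tocilizumab is about 67 nM, against roughly 0.5 nM IL-6, and it gets a 30-minute head start. It should also greatly exceed the receptor present, particularly with only 5000 cells per well. Receptor reserve could shift a dose-response curve, but it would have to be extreme to erase inhibition in both assays while the similarly engineered human line remains sensitive. The receptor must be accessible at the surface to respond to IL-6, and nothing here suggests such a difference. An anti-mouse receptor antibody such as MR16-1 would demonstrate blockability directly, but the interpretation doesn't hinge on it.

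If tocilizumab had no useful affinity for the mouse receptor, I would see mouse-line results matching the isotype control and both human-line readouts falling. That is your pattern, and the spared mouse line also argues against general toxicity or an effect on shared gp130 signalling.

I would explain it as species specificity. Tocilizumab recognises the IL-6-binding region of the human receptor, and the mouse receptor differs enough to escape functional blockade. Your pilot is sound, and that result would argue against using tocilizumab in ordinary mice. I would choose a mouse-reactive antibody such as MR16-1 or 15A7 instead.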